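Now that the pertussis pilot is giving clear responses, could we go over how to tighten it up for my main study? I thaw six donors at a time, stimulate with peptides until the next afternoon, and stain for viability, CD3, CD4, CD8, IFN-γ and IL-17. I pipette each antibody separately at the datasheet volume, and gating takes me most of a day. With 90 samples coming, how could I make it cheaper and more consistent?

Titrate your antibodies and switch to master mixes, one surface and one intracellular, with 10% extra. Try five twofold dilutions on stimulated cells, since many antibodies work at half or a quarter of the datasheet volume. Then buy single lots of antibodies, peptides and serum.

Stain in 96-well plates at 50 µl, building up to about 12 samples per run. Keep rest, stimulation and brefeldin A timings fixed, balance study groups across runs, and keep each donor's visits together. Include unstimulated and positive controls, plus one frozen reference donor throughout.

Overnight, true responders can trigger bystander IFN-γ from MAIT and γδ cells, which background subtraction misses. Exclude Vα7.2+CD161-high and TCRγδ+ cells before gating CD4 and CD8, or stimulate for about eight hours if IL-17 holds up.

For gating, build one template from the pilot, standardise cytometer settings with beads, and batch apply it, reviewing plots blinded. Don't economise on cell numbers, because IL-17 events are rare. Rehearse once on pilot cells before starting, checking how much those exclusions matter for pertussis.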